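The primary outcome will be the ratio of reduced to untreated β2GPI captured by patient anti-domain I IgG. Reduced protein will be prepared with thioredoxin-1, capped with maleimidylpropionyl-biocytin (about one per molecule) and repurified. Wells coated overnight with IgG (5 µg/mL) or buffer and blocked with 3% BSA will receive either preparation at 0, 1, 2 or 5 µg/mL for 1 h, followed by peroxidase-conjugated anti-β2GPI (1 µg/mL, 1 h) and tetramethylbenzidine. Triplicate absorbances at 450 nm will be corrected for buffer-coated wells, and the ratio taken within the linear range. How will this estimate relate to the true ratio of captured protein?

Let's start with what a sandwich ELISA assumes. It was developed to compare different amounts of the same protein, so it relies on each captured molecule giving the same signal. Here we have two chemical forms, and our measured ratio is the true capture ratio multiplied by their relative detectability. Buffer-coated wells remove nonspecific sticking, but they do not measure that second factor.

Could the detection antibody prefer the reduced, labelled form? To mimic a twofold capture advantage, it would have to give twice the signal per molecule. Thioredoxin acts mainly on the exposed Cys288–Cys326 disulfide in domain V, and about one label per molecule fits a limited modification, with the other disulfides and domain folds largely intact. We therefore retain nearly all the original surface. The biotin adds no signal, because we are not detecting with streptavidin.

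Reduction can make the protein more flexible and expose domain I, but that is the effect on capture we want to measure. By the detection step, both forms are already held through domain I, with the other domains available. A polyclonal conjugate, the usual reagent here, averages over many epitopes, so changing one site should matter little. A monoclonal directed at the modified region would be the exception, and it would more probably lose binding than gain it. We can check the antibody's specification and compare detection of equal immobilised amounts, but a large preference is unlikely.

So this material has the property the method needs, and we should expect the background-corrected ratio to approximate the true ratio of captured protein, without substantial systematic inflation. Taken at matched input concentrations within the linear range, a ratio of two means roughly twice as much reduced β2GPI retained by the patient IgG under these assay conditions.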